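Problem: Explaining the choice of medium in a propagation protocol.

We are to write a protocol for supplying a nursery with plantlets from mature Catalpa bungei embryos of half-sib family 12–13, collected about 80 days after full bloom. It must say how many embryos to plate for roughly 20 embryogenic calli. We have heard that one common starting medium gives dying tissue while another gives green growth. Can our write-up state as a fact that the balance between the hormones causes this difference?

No. Give it as the likely explanation. You can state plainly that 2,4-D with little cytokinin gives only brown callus that dies on prolonged subculture, while 1.5–2.0 mg/L benzyladenine (BA) with a little naphthaleneacetic acid (NAA) gives green callus from just over half the explants. However, the recipes differ in BA level, auxin type and auxin dose, so 2,4-D itself could be responsible. Replacing the whole recipe works in either case.

1. Plate whole embryos on MS with 1.5 mg/L BA, 0.2 mg/L NAA, 3% sucrose and 0.3% Phytagel, at pH 5.6–5.8 and 25°C. Using 2.0 mg/L BA brings more browning.
2. Provide 16-hour days at about 40 µmol/m²/s. The ideal lighting is uncertain, but this is the best bet because greening normally needs light.
3. Separate the cotyledons, hypocotyl and plumule when they emerge, and keep them on the same medium.
4. Score green, yellow and brown callus separately at 20 days, since a total includes tissue that will die. Subculture every three weeks.
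5. Transfer green, compact callus to DKW medium with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under 16-hour days at about 50 µmol/m²/s. Nearly half should become yellow-green and compact.
6. Move that tissue to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Expect roughly one in seven to become embryogenic within about six weeks. DKW with these hormones gives none.

Multiplying the stage rates suggests three or four embryogenic calli per hundred explants, so budget about 700 explants to leave some margin, and limit the protocol's claims to this family. For the explanation, write: "BA with NAA supports green callus where the 2,4-D medium fails, probably because cytokinin dominates, although an effect of 2,4-D itself is also possible."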